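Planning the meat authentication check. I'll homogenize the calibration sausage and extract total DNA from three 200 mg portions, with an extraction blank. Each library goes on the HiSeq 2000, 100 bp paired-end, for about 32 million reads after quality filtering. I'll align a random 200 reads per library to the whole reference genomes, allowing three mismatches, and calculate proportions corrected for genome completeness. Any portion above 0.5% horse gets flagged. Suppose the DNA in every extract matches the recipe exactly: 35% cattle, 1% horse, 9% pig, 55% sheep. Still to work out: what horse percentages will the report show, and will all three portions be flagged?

Following the material through, homogenization, lysis reagents and extraction surfaces could recover tissues unevenly, but you have stipulated that the extracts match the recipe. Shearing, adapter ligation, cleanup beads, PCR and the flow cell introduce some length and GC bias, though these mammalian genomes are similar enough that halving the horse share is unlikely. The blank checks reagent contamination. Allowing three mismatches may confuse some cattle and sheep reads, but should have little effect on the more distant horse.

The step that discards most information is subsampling. A million reads would contain about 10,000 horse reads, giving a sampling standard deviation of only 0.01 percentage points. Your 200 reads contain an average of two, giving about 0.7 points, which exceeds the distance to your threshold. If all 200 are assigned, the chances are roughly 13% for no horse reads, 27% for one, 27% for two, 18% for three and 14% for four or more. Correcting for genome completeness only rescales these counts.

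The threshold also sits awkwardly on a single read. One in 200 is exactly 0.5% and is not flagged, so each portion has about a 60% chance of being flagged, and all three about 21%. If unassigned reads or the correction push a single read just above 0.5%, the chance for all three rises to roughly 55 to 65%, which is still unreliable.

Expect the report to show scattered values near 0, 0.5, 1, 1.5 or 2%, occasionally higher, rather than three readings close to 1%. You cannot count on all three being flagged, and with the cutoff applied to counts out of 200, at least one will probably be missed. Align at least 100,000 reads per library, preferably a million, from the data you will already have. All three should then read close to 1% and be flagged.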